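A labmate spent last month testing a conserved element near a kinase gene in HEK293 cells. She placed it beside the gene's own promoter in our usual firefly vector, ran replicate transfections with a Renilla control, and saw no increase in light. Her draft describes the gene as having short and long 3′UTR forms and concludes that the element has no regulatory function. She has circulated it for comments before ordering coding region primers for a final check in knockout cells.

The transfections are sound, but the conclusion goes beyond them. Our vector carries the SV40 late polyadenylation signal, which is so efficient that it masks enhancers that raise mRNA yield through better cleavage at a weak site. Coding region primers have a related blind spot, because they count both isoforms together.

She should remake both reporters, keeping the promoter and exchanging the whole SV40 signal for about 100 base pairs encompassing the kinase gene's proximal site and processing elements. All four should be run together at equal molarity. For each enhancer condition, she should divide normalized proximal activity by SV40 activity. If that ratio rises with the element, and the proximal reporter itself gets brighter, improved processing is plausible. Reduced read-through by qPCR would support it.

In the knockout, she should add a northern blot to resolve the isoforms and include a treatment that activates the factors binding the element.

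Few enhancers are known to behave this way, so the answer may remain negative. Meanwhile, the draft should say, "We detected no transcriptional enhancement and did not test processing."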